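Selective broths are meant to let Salmonella from a water sample grow while holding other bacteria back. Laboratories use two for safety, yet both can come up empty when live cells are present, possibly because stressed cells tolerate neither. Plating the earlier, gentler culture directly onto agar can recover what both miss.

A backup offers little protection against a weakness that it shares.

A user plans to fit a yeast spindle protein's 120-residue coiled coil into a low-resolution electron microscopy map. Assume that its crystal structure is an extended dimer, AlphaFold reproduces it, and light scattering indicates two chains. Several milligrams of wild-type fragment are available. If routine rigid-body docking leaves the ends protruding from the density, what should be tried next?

Before changing docking software, we would ask whether the model's endorsements could all have failed together. Crystal and prediction resemble the two broths: both can favour a packing that is not the solution form, probably because competing packings cost similar energy. Unlike a failed broth, the mass is correct, but it fits straight and folded chains equally well. Poor docking has many causes, so this is only a suspicion. Still, a model up to twice too long could make you reject the right piece of density.

All three results can accompany a compact dimer of two hairpins, so take a route that bypasses them. Request size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) at a concentration giving mainly one species, and ask for both maximum dimension and cross-sectional radius. A continuous rod should be near 180 Å long, with a radius of 8–9 Å. If you find about half that length and 10–14 Å, build the four-helix model explicitly, and test it against the entire scattering curve before docking again.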